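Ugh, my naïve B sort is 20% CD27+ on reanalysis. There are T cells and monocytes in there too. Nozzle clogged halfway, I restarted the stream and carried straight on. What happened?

Most likely the drop delay was wrong after the restart. A clog and restart can move the breakoff, so the sorter identifies the right cell but charges the wrong drop, collecting whatever happens to be in it. T cells and monocytes are the giveaway, since a loose CD27 gate would mainly let in memory B cells. The clog itself may also have sprayed unsorted sample into your tube.

Look at CD19 and CD3 on the CD27+ events, because most T cells express CD27 and may account for much of that 20%. Contaminants in roughly their starting proportions fit either fault. If the stream is still running unchanged, test the delay with beads: a bad result points to timing, while a good one favours spray. Also run clean buffer before repeating the reanalysis, since carryover in the sample line can make a good sort look dirty.

If the cells are still fresh, you can probably rescue them. Spin at 300 to 400 g for 8 to 10 minutes, resuspend in a small volume with viability dye, filter, and re-sort in purity mode after recalibrating. Budget for losing up to half. Negative selection with a naïve B cell kit is a reasonable fallback if the sorter is booked, but check purity afterwards. I wouldn't use the tube as it stands for RNA or functional work, and if it is already lysed, repeat the sort.

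After any future clog, remove and cap the collection tubes straight away. Clean the nozzle, dry the deflection plates with the voltage off, and let the stream settle for five to ten minutes. Then redo the drop delay, check side stream aim, and reanalyse a small test sort before continuing into fresh tubes. Keep the earlier fraction separate until it passes its own purity check. Filtering through 35 to 40 micron mesh just before loading and staying around 10 million cells per mL will make another clog less likely.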